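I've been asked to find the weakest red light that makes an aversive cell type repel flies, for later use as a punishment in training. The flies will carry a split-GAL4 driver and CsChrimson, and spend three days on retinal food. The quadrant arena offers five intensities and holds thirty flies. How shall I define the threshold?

Turning up this dose also turns up the thing that delivers it. Measured against no dose, the effects of both get booked to the active part. I'm reminded of enzyme-deficient beetle larvae, which are partly rescued even by an unrelated protein, probably through nourishment. Only an inactive supplement of equal mass shows how much the replacement enzyme's chemistry adds.

My equivalent is equal light without the targeted activation. Empty split-GAL4 flies can be attracted to red light, though the evidence is slim and I know neither the cause nor how it varies with intensity. If mine are, the index will turn negative only once aversion outweighs attraction, and I could set the punishment too high.

An index of zero may already represent avoidance, so I need a control curve. I'll cross both empty hemidrivers to the same effector stock, passing over empty conventional GAL4, which can miss the attraction. With rearing and retinal matched, I'll interleave both genotypes at all five intensities. The threshold will be the lowest setting at which experimental minus control is reliably negative, allowing for five comparisons.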